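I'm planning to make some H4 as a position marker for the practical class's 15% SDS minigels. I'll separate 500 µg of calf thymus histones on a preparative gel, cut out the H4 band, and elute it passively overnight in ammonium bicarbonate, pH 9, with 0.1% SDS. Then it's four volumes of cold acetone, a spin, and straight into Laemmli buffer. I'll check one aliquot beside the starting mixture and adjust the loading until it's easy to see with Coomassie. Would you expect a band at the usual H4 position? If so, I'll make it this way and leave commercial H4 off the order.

The purified H4 will differ from the H4 in the starting mixture by having passed through a gel, spent a night at pH 9 and been precipitated with acetone. What matters is whether a 15% SDS gel can detect any of that history.

Mild alkali can cause some deamidation, residual acrylamide can form occasional adducts, and acetone can modify a small fraction of the molecules. Such changes could matter for mass spectrometry or for a gel that separates by charge. Here they add at most a little mass to a protein of about 11 kDa, while bound SDS dominates its charge, so a visible shift is unlikely. H4 has no cysteine to form disulfide dimers, and the elution buffer contains no urea to cause carbamylation. Loss of native structure is irrelevant because both samples end up denatured in Laemmli buffer. Histones do migrate anomalously for their size, but that behavior follows from their basic sequence, which the marker shares with the sample.

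Cleavage would change the position, but these conditions are too mild for appreciable backbone hydrolysis, and an excised band in SDS offers little opportunity for proteolysis. Carryover of salt or detergent could distort a lane, although acetone removes most of the SDS and any remaining bicarbonate is diluted into sample buffer. Contamination by neighboring histones should be slight, since H4 runs ahead of the other core histones as a separate band.

Recovery is less predictable, because passive elution and precipitation both lose material. Still, 500 µg of total histones should contain very roughly 80 to 100 µg of H4, and about a microgram gives a clear Coomassie band. Even modest recovery would supply a few dozen lanes. The planned aliquot beside the starting mixture already shows both the position and the loading needed, and a position marker requires no accurately known concentration.

A band at the usual H4 position is expected, so make it as described and leave commercial H4 off the order.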